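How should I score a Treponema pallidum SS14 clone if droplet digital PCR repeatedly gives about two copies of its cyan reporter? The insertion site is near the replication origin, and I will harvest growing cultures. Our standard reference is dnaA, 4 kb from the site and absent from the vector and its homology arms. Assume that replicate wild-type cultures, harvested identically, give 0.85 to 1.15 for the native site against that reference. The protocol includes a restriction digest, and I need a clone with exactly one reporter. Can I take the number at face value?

A hasty answer would dismiss your two as an inflated one and leave you working with a clone that has extra reporter DNA. Inflation does occur in SS14: a single copy near the origin reads about one-third to two-thirds too high when it is divided by the faraway gene tp0574.

Your reference, however, is dnaA, just 4 kb away. Whether that inflation comes from unfinished chromosome replication, as seems likely, or from undercounting by the tp0574 assay, it cannot explain your doubling. Your two targets are copied at almost the same moment, and tp0574 never enters the calculation. Your wild-type range also shows what one copy looks like. Follow your normal procedure.

1. Digest the DNA with your usual enzyme, which should cut between any tandem copies and outside both amplicons. Copies left joined would share a droplet and be counted once.
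2. Run the reporter and dnaA assays with the same DNA input, and count negative and total droplets for each.
3. Calculate λ = −ln(negative droplets/total droplets) for each assay. This gives mean copies per droplet, allowing for droplets that hold more than one molecule.
4. Divide λ_reporter by λ_dnaA, and apply no correction factor.
5. Compare the result with your range of 0.85 to 1.15. A repeatable value around 2 is far outside it and indicates additional reporter copies.
6. Test for vector backbone and examine the whole locus by PCR or sequencing, as you would for any clone. The ratio alone does not say whether the additional DNA is a tandem repeat, an integrated vector or retained plasmid.

You need no new reference gene and no additional control. If the clone gives about two, score it as carrying extra copies, set it aside, and choose one that falls within your range and has the intended structure.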